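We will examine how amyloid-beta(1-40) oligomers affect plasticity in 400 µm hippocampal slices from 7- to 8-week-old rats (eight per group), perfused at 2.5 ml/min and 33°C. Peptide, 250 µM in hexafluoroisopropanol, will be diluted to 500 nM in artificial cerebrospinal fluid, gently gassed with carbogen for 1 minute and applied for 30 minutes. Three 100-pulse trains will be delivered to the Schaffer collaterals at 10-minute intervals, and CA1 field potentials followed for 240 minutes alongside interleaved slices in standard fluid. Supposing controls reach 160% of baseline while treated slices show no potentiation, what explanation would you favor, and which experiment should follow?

Hexafluoroisopropanol dissolves amyloid aggregates, but it also perturbs membranes and has anesthetic actions at low millimolar concentrations. Diluting 250 µM peptide to 500 nM leaves 0.2% solvent, roughly 19 mM. Would gassing remove it? Although volatile, it mixes freely with water and hydrogen-bonds strongly, so one gentle minute should leave most behind. Even a tenth would be about 2 mM, and the control slices receive none.

I would therefore favor residual solvent as sufficient to explain the lost potentiation, for example through enhanced inhibition or reduced excitability during the trains. Amyloid-beta may contribute, but this comparison cannot separate the two.

Next, interleave slices given standard fluid, identically gassed 0.2% solvent, the original preparation, and solvent-free peptide. For the last, evaporate the stock to a dry film, prepare oligomers in aqueous buffer and confirm their presence. Track baseline responses during application. A block with solvent alone would show that the original result needs no peptide, whereas a block with solvent-free oligomers against their matched buffer would support an amyloid effect.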